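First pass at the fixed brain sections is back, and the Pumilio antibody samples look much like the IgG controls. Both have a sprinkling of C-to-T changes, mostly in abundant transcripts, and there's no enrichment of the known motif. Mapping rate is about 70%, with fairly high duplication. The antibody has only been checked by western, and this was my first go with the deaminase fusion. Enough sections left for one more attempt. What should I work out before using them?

Work out separately whether the fusion edits and whether the antibody binds in fixed tissue. Your pattern looks like background, and I'd suspect the editing step first. The mapping and duplication are unsurprising for low-input fixed RNA.

- Check the existing reads. After deduplication and SNP masking, compare strand-aware C-to-T rates with other mismatches, pooling known Pumilio targets. No excess suggests little editing, although fixation also causes C-to-T changes.
- Test the fusion on a synthetic RNA in your exact incubation conditions and in about 20 mM NaCl overnight at 37 °C, reading out by Sanger. If it is rat APOBEC1, PBS, TBS or room temperature can suppress it, though not every construct may be this sensitive. If only low salt works, bind and wash in cold PBS, then rinse twice and incubate at 37 °C in low-salt buffer.
- Stain spare, similarly fixed tissue for Pumilio, expecting mainly cytoplasmic signal. If it fails, try lighter fixation, more permeabilisation or an antibody validated for immunofluorescence. Also stain for the fusion's tag to confirm recruitment.
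- Pilot the whole protocol on lightly fixed cells, with a proven antibody such as one against RBFOX2, plus IgG and no-enzyme controls. Equal editing above no-enzyme levels with both antibodies calls for less fusion and more washing.

Use the sections once Pumilio beats IgG on a few target amplicons in that pilot. Try one section first, since poor recovery would point to crosslinking and call for longer proteinase K digestion. Add UMIs to the final libraries so you can count independent edits.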